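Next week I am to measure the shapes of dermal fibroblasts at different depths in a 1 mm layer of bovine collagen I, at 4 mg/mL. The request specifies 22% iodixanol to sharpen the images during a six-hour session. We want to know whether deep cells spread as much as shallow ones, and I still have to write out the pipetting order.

Iodixanol has to go in last. Even at 3%, it stops neutralized collagen from gelling in thirty minutes at 37°C, so I expect a 22% premix to stay runny. I will set the cells in plain collagen, then try an isotonic iodixanol overlay, changed two or three times, allowing about an hour to equilibrate. Soaking might affect the network, so a spare must withstand tilting as well as an untreated gel for all six hours. Once it does, with its cells alive and spreading, I will soak the real samples.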